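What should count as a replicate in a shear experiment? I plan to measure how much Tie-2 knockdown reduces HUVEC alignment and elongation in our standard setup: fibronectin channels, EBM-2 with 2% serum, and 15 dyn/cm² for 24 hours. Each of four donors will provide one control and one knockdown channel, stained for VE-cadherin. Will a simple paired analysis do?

Before the statistics, notice that you're testing a protein's necessity in a single habitual medium. That can mislead when the requirement exists in some media and disappears in others, because replication can't recover an absent effect. VEGFR2 behaves this way, for reasons unknown. Its knockdown impairs alignment and elongation in M199 but not in your medium, despite the receptor being phosphorylated there.

That trap needs a target whose requirement comes and goes with the base, and yours is Tie-2, which HUVECs need in both. You have no reason to add a medium factor.

So keep EBM-2 and the paired design. Fit ellipses to more than 500 cells from five or more fields per channel. Summarise each channel by its major-to-minor axis ratio and its separate parallel and perpendicular fractions, then compare within donors, with n equal to four.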